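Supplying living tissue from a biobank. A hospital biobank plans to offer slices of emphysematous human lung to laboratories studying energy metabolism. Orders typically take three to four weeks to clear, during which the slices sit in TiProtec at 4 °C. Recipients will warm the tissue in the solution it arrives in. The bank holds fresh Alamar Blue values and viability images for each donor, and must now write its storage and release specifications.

A cell can keep an intact membrane after losing much of its metabolic capacity. Viability images alone therefore cannot certify tissue for metabolic research.

This matters when choosing the solution. In human lung slices warmed in their storage liquid, the iron chelators deferoxamine and LK 614 cost little activity over two weeks. By three weeks they can halve it, and by four reduce it to a fifth of the chelator-free level, with no warning from staining.

The provisional specification should omit both. Support comes from limited work on tumor-adjacent tissue, so the bank must verify the choice in emphysema. Split each donor's punches between the two formulations and hold them for the full ordering delay. Give them three hours at 37 °C in that liquid, followed by two hours with Alamar Blue in warm, phenol-red-free DMEM/F-12, in triplicate.

Base release on 100 × (stored reading − blank) / (fresh reading − blank). Recipients should also be told that month-old slices may retain only half their original activity even without chelators.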